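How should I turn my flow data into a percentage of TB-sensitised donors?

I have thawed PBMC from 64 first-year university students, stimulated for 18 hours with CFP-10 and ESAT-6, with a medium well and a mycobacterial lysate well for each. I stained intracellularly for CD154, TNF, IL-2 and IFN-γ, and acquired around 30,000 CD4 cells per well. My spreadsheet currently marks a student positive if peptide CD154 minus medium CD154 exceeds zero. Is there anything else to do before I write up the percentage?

Yes, redo the calls using your cytokines. CD154 alone can label a large share of people, possibly half or more, as positive despite a negative interferon-gamma release assay (IGRA).

Its background can be high in overnight cultures. Suppose yours is 0.6%. With 30,000 cells per well, the 95% counting error on the difference is 1.96 × √(2 × 0.006 × 0.994 / 30,000), or about ±0.12 percentage points. Subtraction leaves that scatter in place, along with anything the stimulation activated non-specifically.

Here is what to do:

1. Look at each marker in the medium wells before subtracting anything.
2. Make a Boolean gate for CD4 cells expressing IFN-γ or TNF or IL-2. Cells that also express CD154 stay in. Those with CD154 alone get their own column, labelled as of unconfirmed specificity. Their origin is unsettled, and some could be real responders.
3. Export positive and total counts for both wells and run MIMOSA, a Bayesian mixture model. If you can't, use a one-sided Fisher's exact test per student, followed by Benjamini–Hochberg correction.
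4. Mark a student positive only if the false discovery rate is at most 0.01 and the peptide frequency is at least three times the medium frequency. Going from 0.02% to 0.14% meets the fold requirement, but 0.20% to 0.32% does not.
5. Keep any memory or activation analysis to those students, as such proportions are not background-corrected.

Mention in your write-up that this rule misses weak responses. Don't rescue borderline students with the lysate well, which also picks up BCG and environmental mycobacteria.

The CD154 warning rests on little data, and not every lab sees the problem. Test it by putting IGRA-positive and IGRA-negative students through your exact protocol and seeing which readout tells them apart.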